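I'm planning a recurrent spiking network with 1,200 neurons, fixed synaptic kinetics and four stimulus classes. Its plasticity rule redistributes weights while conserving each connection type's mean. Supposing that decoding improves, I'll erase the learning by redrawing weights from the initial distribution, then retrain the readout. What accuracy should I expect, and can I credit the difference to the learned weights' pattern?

Best answer: Expect roughly the untrained accuracy, and yes, provided that by pattern you mean the weights' spread as well as their arrangement, since redrawing resets both.

Erasing something wholesale can remove a second benefit and exaggerate the first. Plasticity often helps just by strengthening inhibition overall, which a reset would undo, while shuffling can add damage of its own. That is why such claims usually need a never-trained network set to the final excitation/inhibition balance.

Your rule conserves the means, however, and the kinetics are fixed, so the final balance is the initial one. Your redrawn network already has it, and rescaling would multiply by one. Run the comparison as planned, with plasticity off, identical inputs and held-out scoring across seeds.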